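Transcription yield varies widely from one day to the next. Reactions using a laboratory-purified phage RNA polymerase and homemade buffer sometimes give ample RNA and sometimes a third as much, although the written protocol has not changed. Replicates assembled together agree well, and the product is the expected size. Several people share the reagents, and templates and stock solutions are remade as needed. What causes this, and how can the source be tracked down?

The likeliest cause is variation between batches of template or stock solutions. Agreement among replicates points to something shared by each day's reactions. I would check these in order:

1. Templates can carry salt or ethanol, and residual RNA inflates absorbance readings. Clean them up consistently and quantify them with a DNA-specific dye.
2. DTT oxidizes in stored buffer. Add 5 to 10 mM fresh on the day.
3. Magnesium and NTP stocks can differ, changing the free magnesium. Use purchased magnesium solution, since the chloride salt absorbs water, and neutralized NTPs checked by absorbance.
4. Shared polymerase loses activity with repeated warming. Keep small aliquots in 50% glycerol at −20 °C.
5. Spermidine can precipitate DNA in the cold. Dissolve thawed buffer completely and assemble at room temperature, adding enzyme last.

To find the source, run a reference template and fresh reagents alongside the current set on one day. If the yields differ, swap one component at a time into the poorer reaction and see which restores it. Measure RNA before purification, by gel or RNA-specific dye, to exclude variable recovery. If the sets agree, have two people run identical reagents and check the incubator temperature.

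Afterward, freeze single-use aliquots of a proven set, include that control in every run, and record batches and operator so that the next drop is traceable.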